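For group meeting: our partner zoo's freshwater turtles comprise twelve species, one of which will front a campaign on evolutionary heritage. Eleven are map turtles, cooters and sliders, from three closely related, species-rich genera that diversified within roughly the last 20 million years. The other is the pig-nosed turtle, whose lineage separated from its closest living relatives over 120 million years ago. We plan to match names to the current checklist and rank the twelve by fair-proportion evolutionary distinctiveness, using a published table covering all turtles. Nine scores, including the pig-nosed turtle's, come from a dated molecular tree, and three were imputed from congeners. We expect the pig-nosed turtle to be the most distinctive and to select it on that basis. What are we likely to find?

Fair proportion divides each branch's length equally among the species descended from it, then adds up each species' shares. It works as intended when the tree is dated and includes the relatives that share those branches. A tree pruned to your twelve would inflate some scores, but your table covers all turtles, so that problem doesn't arise.

The pig-nosed turtle is the only living member of its family, so it keeps its entire terminal branch. On your dates, it scores over 120 million years before any deeper shares are added.

Could one of the other eleven approach that? Each can collect at most about 20 million years from the recent radiation, and usually less. Older branches are shared among dozens of species or more. Even allowing another 200 million years back to the root, divided among only twenty species throughout, adds just ten. That puts a generous ceiling near 30 million years.

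The three imputed scores are less certain, but they belong to those same young genera, and no placement among their congeners could close a gap of about 90 million years. Imputation could reorder the eleven, which doesn't affect your choice. Disputed species boundaries in map turtles, cooters and sliders are subject to the same ceiling, and your checklist matching handles synonyms. Even splitting the pig-nosed turtle into two species would leave each above 60 million years. Dating uncertainty would have to erase a roughly fourfold difference, which is implausible.

You should find the pig-nosed turtle first by a wide margin, at over 120 million years, with the other eleven clustered far below, probably between a few million and twenty million. Go ahead with the ranking as planned and select it on that basis.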